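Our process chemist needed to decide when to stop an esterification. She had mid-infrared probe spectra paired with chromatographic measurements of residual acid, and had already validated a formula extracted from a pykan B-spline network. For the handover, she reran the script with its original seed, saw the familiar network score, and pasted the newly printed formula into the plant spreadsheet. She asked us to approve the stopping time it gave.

Most people would check the seed and network score, just as she did. Neither shows that this is the formula she validated, because symbolic conversion can go badly wrong on an identical rerun.

Before approval, extract under about ten seeds, with about six repeats each for hers, the worst and one more. Keep every expression. Measure validation fidelity as 1 − Σ(f − g)²/Σ(g − mean(g))², where f and g are formula and network outputs. Choose a faithful, accurate expression, test it on untouched batches, and derive the stopping time from that saved copy.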